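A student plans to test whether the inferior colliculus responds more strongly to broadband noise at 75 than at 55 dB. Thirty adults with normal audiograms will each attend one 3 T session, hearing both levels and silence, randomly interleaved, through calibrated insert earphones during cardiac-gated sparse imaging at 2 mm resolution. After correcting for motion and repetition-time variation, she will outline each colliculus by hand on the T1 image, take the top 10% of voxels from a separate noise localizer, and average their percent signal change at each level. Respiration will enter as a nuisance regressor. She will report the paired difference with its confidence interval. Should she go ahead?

Inside the scanner, the inferior colliculus responds to gradient noise as well as to the intended stimulus, which could compress the difference between levels. Sparse imaging addresses this by presenting sound in quiet gaps and sampling the delayed blood response before the response to that acquisition develops. Insert earphones attenuate the remaining background, so 55 dB should be audible to these listeners. Any carryover or adaptation should fall similarly on both levels because their order is random.

At 75 dB, broadband noise may weakly engage the middle-ear reflex in some people, but this is very unlikely to cancel a 20 dB step. Saturation of the whole collicular response is also unlikely at such moderate levels. The louder sound could alter breathing, and therefore the blood signal, although it is below typical startle levels and respiration is already modelled.

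The colliculus also moves with each heartbeat. Gating captures it at a consistent cardiac phase, at the cost of unequal longitudinal recovery between images, and the repetition-time correction deals with that cost. The structure is only roughly 6 to 8 mm across, so some mixing with cerebrospinal fluid is inevitable. However, 2 mm voxels and individual outlines are adequate, and the same voxels contribute at both levels.

Choosing the most responsive voxels would bias the result if selection used the test data, but the localizer is separate. The top tenth will amount to only a few voxels per side, which adds noise, though a paired comparison in thirty people should tolerate it. The estimate will describe the most sound-responsive part of the colliculus, which suits the question.

The plausible risks are either already controlled or too small to be likely to mislead. She should go ahead as planned, with good confidence that the paired difference and its interval will provide a fair test.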